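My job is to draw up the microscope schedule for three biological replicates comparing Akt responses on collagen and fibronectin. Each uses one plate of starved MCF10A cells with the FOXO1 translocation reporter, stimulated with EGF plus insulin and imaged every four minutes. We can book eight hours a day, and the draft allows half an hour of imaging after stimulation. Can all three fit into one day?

Slot length depends on when the measurement means what we want, and this draft assumes that a proxy is trustworthy as soon as its target turns on. But a sudden stimulus disturbs many things, and a proxy may follow several of them before it follows just one.

Akt does activate within minutes. However, other kinases probably share in the early export of this reporter, so three half-hour runs could agree nicely and all exaggerate Akt's contribution. We would have no later frames with which to rescue the comparison.

Under these conditions, specificity for Akt takes about an hour to emerge, so I'll book three days. Each gets 45 minutes of baseline and six hours after stimulation. Both coatings need four conditions: unstimulated, and stimulated after vehicle, MK2206 or ipatasertib. I'll warn whoever runs it that the inhibitor wells will rise at first and then fall, so that they don't abandon the plate. We'll score baseline-subtracted medians over 90 to 360 minutes, after confirming that both drugs hold the response near zero throughout that interval.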